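A hasty reader, seeing that a crosslinker hardly changes an enzyme's activity, concludes that locking its shape is unimportant. Yet the two cysteines engineered to receive the crosslinker have probably bonded to each other already. The comparison is then between two largely locked preparations.

Likewise, a nitric oxide donor can depolarize isolated snail neurons yet do little in intact ganglia. The tissue makes the messenger itself, probably enough to saturate the response, and inhibiting production restores the donor's effect. In both cases, the control has been treated from within.

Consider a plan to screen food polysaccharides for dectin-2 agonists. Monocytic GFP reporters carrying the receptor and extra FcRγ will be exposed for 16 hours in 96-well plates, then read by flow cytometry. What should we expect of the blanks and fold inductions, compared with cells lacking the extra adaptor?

The polysaccharide corresponds to the crosslinker or donor. The internal supply is the culture's high-mannose glycans, whose weak recognition extra FcRγ probably amplifies. Expect brighter blanks, and possibly smaller fold inductions that cause weak agonists to be missed. A further property, which the analogies cannot predict, is that sensitization can lower EC50 while adding enough noise to reduce information about dose.

The cells' glycans cannot simply be left out, so compete with them. Before screening, culture cells for about 48 hours with 25 mM mannose, with 25 mM galactose as a nonbinding control, or with neither. Read after a 16-hour mock stimulation. A mannose-specific decline that spares dectin-1 signalling supports self-recognition. Then titrate a known agonist on both lines, and rank compounds with whichever better separates the doses.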